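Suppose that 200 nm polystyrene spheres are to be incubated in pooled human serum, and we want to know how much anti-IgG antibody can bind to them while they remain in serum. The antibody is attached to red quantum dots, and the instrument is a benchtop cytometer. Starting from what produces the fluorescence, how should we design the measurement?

With many particles illuminated together, the blank-corrected signal is roughly S = N × E × f × q. Here N is particles per event, E is exposed epitopes on each firm corona, f is the fraction carrying probe, and q is detected brightness per probe.

Buffer labelling alone assumes that serum changes none of these. Yet 50% serum cuts S to about 5–20%, even without free IgG, by hindering binding and so lowering f. We must therefore measure in both media.

First fix N. Set scatter thresholds to reject free probe, raise particles from 0.5 mg/mL until side scatter clears background, and keep that concentration. Titrate in buffer and 50% IgG-depleted serum for one hour at 37 °C with agitation. Read unwashed against probe-only blanks and compare plateaus.

A lower product cannot identify which factor fell, so any drop needs two controls, with N restored after washing. An hour in depleted serum, followed by washing and buffer labelling, tests E. Buffer labelling, followed by washing and reading in depleted serum, tests q and probe retention. If both match buffer, assign the drop to f, and report the serum plateau as this probe's binding in serum.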